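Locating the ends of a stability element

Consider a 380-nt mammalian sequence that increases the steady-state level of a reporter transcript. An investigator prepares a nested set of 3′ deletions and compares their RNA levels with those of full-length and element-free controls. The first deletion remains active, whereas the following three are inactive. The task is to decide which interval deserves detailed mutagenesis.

Active and inactive deletions carry unequal weight. An active deletion shows that the missing sequence is unnecessary in that reporter. An inactive one may lack something essential, or it may retain a partial structure that disrupts an otherwise complete core. Adjacent deletions can share this defect, so even a run of failures may be followed by recovery.

Obtain a predicted or probed structure, and extend the series until the interrupted domain is entirely absent. Position several endpoints 5–10 nt apart immediately beyond its inner border. Avoiding stems alone does not suffice.

Express each result as (deletion − element-free)/(full-length − element-free), with a cutoff based on variation among controls. Assign the provisional end from the shortest reproducibly active construct, preferably one with active neighbors. The search is complete when further deletions, including removal of the next domain, remain inactive. Verify the combined 5′ and 3′ trims before mutagenesis.

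Recovery has little direct documentation and could also reflect junctions or spacing. Where the extended series shows none, the initial boundary holds.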